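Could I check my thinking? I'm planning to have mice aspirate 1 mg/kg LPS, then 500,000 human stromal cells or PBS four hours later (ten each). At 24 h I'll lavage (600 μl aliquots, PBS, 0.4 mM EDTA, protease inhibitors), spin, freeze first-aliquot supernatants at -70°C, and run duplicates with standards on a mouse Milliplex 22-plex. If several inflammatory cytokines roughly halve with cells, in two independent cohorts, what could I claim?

One thing to consider is whether measuring 22 proteins together could create the difference. Cross-reactivity and matrix effects can bias absolute concentrations, but each analyte has its own antibody pair and standard curve, and both groups share the same dilute lavage buffer. To halve several readings in two cohorts, interference would have to be large and specific to treatment. That is unlikely for values within the standard range, with groups mixed across plates. Any cross-reacting human cytokines would tend to add signal.

Lavage recovery could also shift concentrations, but treated lungs would need about twice the dilution. With a fixed 600 μl first aliquot and similar recovered volumes, that is improbable.

You could claim that giving these cells four hours after LPS reproducibly lowers the named mouse cytokines in lavage fluid by about half at 24 hours, relative to PBS, consistent with a dampened airspace inflammatory response. Claiming reduced lung injury would take measures such as lavage albumin, neutrophil counts and histology. The result would also leave open the mechanism, and whether the effect requires living cells or stromal cells in particular.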